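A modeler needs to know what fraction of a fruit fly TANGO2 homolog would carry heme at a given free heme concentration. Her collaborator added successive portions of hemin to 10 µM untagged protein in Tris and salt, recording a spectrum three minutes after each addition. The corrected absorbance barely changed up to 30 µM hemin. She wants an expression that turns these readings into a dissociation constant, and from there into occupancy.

The readings were taken minutes after adding ferric heme, with no reductant present. That matters because a dissociation constant describes equilibrium.

Let P, H and C be total protein, total heme and complex. Absorbances add, so subtracting the separate protein and hemin spectra leaves ΔA = Δε × l × C, where Δε is the change in extinction coefficient on binding and l is the path length.

For a simple approach to equilibrium, C(t) ≈ Ceq × [1 − exp(−kt)]. A tiny ΔA can therefore mean either little binding or too little time. In the TANGO2 family, ferric hemin can take over four hours to yield a Soret peak, while dithiothreitol (DTT) can hasten and enlarge it. Support for that timing comes largely from one bacterial protein, so measure it here.

1. Combine 10 µM protein and 10 µM hemin from fresh DMSO stock in 50 mM Tris-HCl, pH 7.9, 150 mM NaCl, with and without 5 mM fresh DTT.
2. Age protein-only and hemin-only controls alongside both mixtures, since DTT can change heme's own spectrum.
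3. Hold at 20 °C in darkness, recording 300–600 nm at zero, 30 minutes and every hour through six hours.
4. Subtract both buffer-corrected controls and find when ΔA near 412 nm stops rising.
5. Incubate separate tubes of protein with 0–30 µM hemin for that long under the better condition.

Now Kd = (P − C)(H − C)/C applies. Writing S = P + H + Kd gives C² − SC + PH = 0. Taking the smaller root, with ΔA/ΔAmax = C/P, yields

ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P).

Fit Kd, then calculate occupancy at free heme concentration F as F/(Kd + F). Before using it, verify binding with a nonbinding control and an independent technique. The constant is apparent and specific to these conditions, and such slow binding may never equilibrate in a cell.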